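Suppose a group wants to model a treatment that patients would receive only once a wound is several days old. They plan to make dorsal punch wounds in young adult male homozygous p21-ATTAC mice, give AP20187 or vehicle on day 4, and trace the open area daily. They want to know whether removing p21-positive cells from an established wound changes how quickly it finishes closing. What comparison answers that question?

Start with how a wound measurement comes about. The open area on any day is the starting area minus the net area closed since injury. Splitting that history at the injection gives:

Open area on day t = starting area − area closed before dosing − area closed after dosing.

A drug can change only the last term. This matters when the question is whether p21-positive cells contribute to repair at all, since p21 appears at mouse wound edges within 3 hours. In young adult male p21-ATTAC homozygotes, one 2 mg/kg dose before wounding slows early closure, while a day 3 dose has no significant effect through day 6. Heterozygotes show no significant delay even with the early dose. Labs differ on these results, so anyone asking about early repair should check them by dosing 3 hours before injury.

This group, however, is modeling a treatment for wounds that are already days old. The last term is exactly what they want to measure. Dosing before injury could alter the wound that reaches day 4 and would answer a different question. Their design follows directly:

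1. Wound the mice and randomize them to AP20187 or vehicle.
2. On day 4, record the open area and inject 2 mg/kg AP20187 or vehicle intraperitoneally.
3. In a separate, full-sized cohort treated identically, stain for p21 protein 24 hours after the injection. Count dermis and epidermis separately, since dermal counts can fall without a clear change in keratinocytes.
4. In the healing cohort, calculate further closure each day as 100 × (day 4 area − current area) / day 4 area.
5. Follow every wound until it closes, and compare the curves and closing times between treatments.

The stain establishes whether cells were removed, and the curves show what treatment does to the remaining repair. The group should dose on day 4 as planned.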